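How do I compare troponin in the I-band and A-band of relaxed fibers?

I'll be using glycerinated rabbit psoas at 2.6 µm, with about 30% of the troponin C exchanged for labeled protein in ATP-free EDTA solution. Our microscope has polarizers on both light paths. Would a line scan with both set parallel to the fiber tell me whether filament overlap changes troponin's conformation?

That scan could show a conformational change that isn't there. With this preparation, troponin C comes out brighter in the I-band, yet its orientation in relaxed fibers is flat. Regulatory light chain has its own bias, toward the thick filament's center. Results aren't the same in every lab, so check yours.

Collect all four combinations of parallel and perpendicular excitation and emission. Use them to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle from the filament axis. This matters most, because overall brightness cancels.

Next, measure your point spread function (PSF) and use it to blur a model of evenly labeled thin filaments. If that reproduces total intensity, keep density ρ uniform. Otherwise, give each zone its own.

Fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution, allowing an adjustable 10% for nonspecific binding. Claim an effect of overlap on the labeled troponin only if fitted P2 differs between zones under both uniform and zonal densities.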